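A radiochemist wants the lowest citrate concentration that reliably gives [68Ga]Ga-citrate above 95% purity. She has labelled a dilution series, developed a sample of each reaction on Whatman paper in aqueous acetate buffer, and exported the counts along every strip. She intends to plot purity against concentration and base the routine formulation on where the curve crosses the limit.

A curve drawn straight from these scans could lead her to use too little citrate. Ignoring colloid, let F be the percentage of free gallium, so true purity is 100 − F. On paper in acetate, a fraction m of that gallium can accompany the product to Rf 0.95, leaving the remainder near 0.2. Therefore:

Apparent purity = (100 − F) + mF.

The error grows with F, flattering the poorest reactions most. If F were 8 and m one half, 92% would read as 96%. Because m is not established, and a product scan supplies one equation for two unknowns, she needs a separation that makes m negligible.

She should repeat the series on iTLC-SG in acetate buffer, which places free gallium near 0.1 and product near 0.9. Experience differs among laboratories, so she must verify that eluate alone gives only a peak near the origin. Purity is then 100 × counts above Rf 0.5 / total counts, after background and decay correction. A companion iTLC-SG strip in acid-citrate-dextrose retains only colloid at its origin. That share already counts as impurity and needs no further subtraction.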